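Two ribosomal RNA fragments on a gel can betray stray cutting by a Cas13d enzyme. Yet one such enzyme disturbs hundreds of genes without producing them, possibly because it favours other RNAs. A test that demands one particular consequence clears anything that acts without causing it.

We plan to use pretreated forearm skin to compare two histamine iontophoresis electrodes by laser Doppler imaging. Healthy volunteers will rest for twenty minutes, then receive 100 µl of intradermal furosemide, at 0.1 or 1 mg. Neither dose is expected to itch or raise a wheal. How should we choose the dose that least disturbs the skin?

Choosing by symptoms would be like trusting the gel. Itch requires perception and a wheal requires leakage, whereas vessels can dilate without either, possibly in direct response to the solution. We would credit that flare to the electrodes.

Saline itself gives about 3 cm², and 1 mg of furosemide can silently add 3–4 cm². Laboratories disagree, so verify this locally:

1. Inject each dose alone, with 100 µl of saline opposite.
2. Scan 25 cm² beforehand and every minute for ten minutes.
3. Measure the contiguous area exceeding the site's baseline mean plus two standard deviations.
4. Choose the dose with the smaller excess over saline, and keep injection-only sites in the electrode comparison.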